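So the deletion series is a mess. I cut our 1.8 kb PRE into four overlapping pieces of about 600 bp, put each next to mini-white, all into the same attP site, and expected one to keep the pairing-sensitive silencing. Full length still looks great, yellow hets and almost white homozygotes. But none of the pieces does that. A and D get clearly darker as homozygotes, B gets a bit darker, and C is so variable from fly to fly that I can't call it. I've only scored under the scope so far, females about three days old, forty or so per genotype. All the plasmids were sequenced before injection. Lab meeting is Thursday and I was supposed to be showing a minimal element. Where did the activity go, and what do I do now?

Some activity may still be there. At some landing sites mini-white alone gives far more than twice the pigment in homozygotes, so a piece can darken and still have pairing-sensitive silencing. B is the obvious candidate, and even A and D aren't excluded. Full strength probably needs several clusters of binding sites that you split up. C is also a lead, since variable expression suggests borderline silencing.

Before Thursday, photograph age-matched hets and homozygotes and measure pigment at 480 nm, including empty vector at the same site. Divide each line's het/homozygote ratio by the empty vector's. Scores clearly above 1 indicate pairing-sensitive silencing. If you lack that control, start making it now. Score C flies individually, looking for patchy eyes, and PCR the extremes for insert and empty attP to exclude a mixed stock.

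Next, build BC, ABC and BCD. If BC silences, trim from its ends. If only a longer piece works, you need that flank too. If none does, make internal deletions in the full element.

For lab meeting, show that the 1.8 kb element silences and no single piece matches it, leaving partial activity open until you have the control.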